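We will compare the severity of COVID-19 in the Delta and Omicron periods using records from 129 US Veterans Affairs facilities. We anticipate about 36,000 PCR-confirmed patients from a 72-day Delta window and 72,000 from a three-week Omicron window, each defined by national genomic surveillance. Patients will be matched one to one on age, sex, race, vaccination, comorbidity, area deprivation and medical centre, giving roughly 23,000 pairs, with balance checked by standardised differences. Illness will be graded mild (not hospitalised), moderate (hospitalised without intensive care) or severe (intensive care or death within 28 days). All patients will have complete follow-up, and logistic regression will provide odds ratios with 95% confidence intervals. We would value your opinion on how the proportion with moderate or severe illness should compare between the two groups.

Grading illness by level of care works best when admission thresholds are stable and patients are admitted because of the infection. Your Omicron window strains both assumptions, with about 3,400 cases daily against 500 for Delta.

Full wards could send borderline patients home, where they would count as mild. However, if Omicron were equally severe, an apparent 40% reduction would require turning away about two in five patients who would previously have been admitted, across the system. Local rationing is plausible, but that scale is unlikely, particularly for patients needing oxygen. Matching on centre does not remove this bias, but deaths count as severe wherever they occur. Lower 28-day mortality, and a similar result in less crowded facilities, would argue strongly against it.

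High prevalence also means more people admitted for other reasons test positive incidentally. They count as moderate or severe, making Omicron look worse and offsetting any crowding effect.

Finally, your matching omits previous infection, which was more common among Omicron cases. That probably explains part of any advantage, so it limits claims about intrinsic virulence without undermining the comparison between periods.

I expect a clearly lower proportion with moderate or severe illness in the Omicron group, with an odds ratio of roughly 0.5–0.7 and probably a larger reduction for severe illness alone. With 23,000 pairs, the confidence interval should comfortably exclude one. Report this as lower severity among comparable PCR-confirmed veterans during the Omicron period.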